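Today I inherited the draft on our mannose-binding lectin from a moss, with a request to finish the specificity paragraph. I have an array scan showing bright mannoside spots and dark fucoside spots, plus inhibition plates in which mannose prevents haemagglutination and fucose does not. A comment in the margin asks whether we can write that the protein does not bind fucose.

What would I see if fucose sat in its own pocket, anomeric hydroxyl pointing inward? The array linker would keep it out, and free fucose would leave the cell-binding sites available. I would get exactly these data, even with an affinity matching that of mannose.

I therefore need calorimetry with free fucose, using mannose as the positive control. I will subtract dilution heats, compare Kd values, and try a second temperature if nothing appears. Meanwhile, my paragraph will report both observations and leave the affinity for free fucose open.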